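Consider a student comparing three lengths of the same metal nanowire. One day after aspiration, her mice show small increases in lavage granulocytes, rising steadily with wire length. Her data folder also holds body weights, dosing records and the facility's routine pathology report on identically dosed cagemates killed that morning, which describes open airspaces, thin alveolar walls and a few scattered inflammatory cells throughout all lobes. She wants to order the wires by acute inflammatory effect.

Lavage can misorder fibres when one of them produces congestion, cell aggregates or thickened walls, which may stop cells from being rinsed free. That possibility is why intact tissue from the same time point matters. Here the pathology report already describes open lungs without those lesions, and the ordinary analysis applies. The student should multiply each animal's total cell count by its granulocyte fraction, compare the groups, and rank the wires from shortest to longest as increasingly inflammatory, as far as the differences exceed variation between animals. Her conclusion covers the first day only.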